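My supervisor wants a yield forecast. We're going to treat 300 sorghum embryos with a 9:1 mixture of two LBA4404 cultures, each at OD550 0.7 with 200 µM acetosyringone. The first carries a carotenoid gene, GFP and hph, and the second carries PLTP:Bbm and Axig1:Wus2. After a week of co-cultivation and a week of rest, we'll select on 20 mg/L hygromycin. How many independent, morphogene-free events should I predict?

Before multiplying by a standard rate, notice that your method has one group of cells doing the work for another. In any such arrangement, what counts is the dose that reaches the recipient. A gene can be expressed well enough to change its own cell and still do very little for those alongside.

Your recipients are the cells with only the carotenoid T-DNA, and their WUS has to come from cells expressing it under Axig1. This weak, auxin-inducible promoter earned its reputation in single vectors, where no sharing is needed. With two cultures, expect few events and quite possibly none. Insufficient WUS is the likely reason, although the evidence is limited and other vector differences haven't been excluded. The early GFP may look excellent, since it reports only delivery, and could keep you tending unproductive plates for weeks.

Replace the second culture before you dissect anything. When Wus2 has to stimulate neighbouring cells, it needs a strong promoter, so get a vector with PLTP in front of Wus2 as well as Bbm. The rest of your recipe can stay. You can then work from 10–12 independent, morphogene-free events per 100 embryos, or about 30–36 in all. That rate comes from a reporter construct, and your gene or genotype may give less, so tell your supervisor to plan on 15–18 with the PLTP vector until your first results are in.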